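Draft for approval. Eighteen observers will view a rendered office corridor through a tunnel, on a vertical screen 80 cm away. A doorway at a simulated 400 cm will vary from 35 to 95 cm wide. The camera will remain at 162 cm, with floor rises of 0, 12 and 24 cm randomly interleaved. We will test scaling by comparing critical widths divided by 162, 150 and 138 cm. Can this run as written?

Comments. Reviewers will think first of practice and fatigue, but interleaving spreads those evenly over the floors. The weak point is that a perceptual yardstick is obtained by arithmetic alone. Such a yardstick can be wrong by different amounts in different conditions, and so create a trend of its own.

The three divisors presume an eye level pinned to the vanishing point. Perceived eye level can sit far from it and rise as the floor rises, so the largest step might remove only 12 to 18 cm of experienced height. The ratios could then climb across conditions and be taken as evidence against scaling. The reason for the shift is unknown, and baseline errors go in either direction, so no standard adjustment will serve. Please add a direct measurement before running.

1. After the passability trials, present all three scenes and a blank screen in random order. Preserve posture and viewing geometry, and fix the doorway at 90 cm.
2. Have each observer bring a thin line to perceived eye level eight times per scene, four times from the top and four from the bottom.
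3. Measure from that condition's doorway base to the mean setting, and multiply by five (400/80) to obtain subjective eye height. Log the offset from the vanishing point separately.
4. Divide each critical width by the same person's height for that floor. Report subjective and geometric ratios together, with confidence intervals on the within-person changes.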